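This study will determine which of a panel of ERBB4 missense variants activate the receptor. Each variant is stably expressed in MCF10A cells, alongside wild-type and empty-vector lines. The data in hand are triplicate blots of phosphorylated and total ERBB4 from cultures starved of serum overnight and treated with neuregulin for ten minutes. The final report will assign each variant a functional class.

These blots capture a brief ligand response, in which activating variants can resemble wild type. Matches will therefore be classed as undetermined. Because differences can emerge under the prolonged deprivation used to test growth, we will reblot after eight days in EGF-free medium containing 10% serum, with and without continuous 50 ng/mL neuregulin-1β. Variants whose phospho/total ERBB4 ratio reproducibly exceeds that of identically treated wild type will be called activating. Evidence for this duration is limited, so negatives will be interpreted only if the known activating variant S303F separates from wild type.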